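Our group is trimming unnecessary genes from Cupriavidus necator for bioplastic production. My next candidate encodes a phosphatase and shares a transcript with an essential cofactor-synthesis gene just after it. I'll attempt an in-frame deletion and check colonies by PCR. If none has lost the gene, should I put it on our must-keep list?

You could end up protecting a gene the cells don't need. Dispensable genes preceding essential ones can resist clean deletion yet accept a co-oriented resistance cassette. That rests on unquantified experience at a single Pseudomonas aeruginosa locus, so treat it as a contingency in Cupriavidus.

Make both alleles, resolve them together without the cassette's antibiotic, and PCR-screen about 50 segregants each. Take an in-frame mutant if available, checking downstream expression. Otherwise, leave the gene off your list, try the retained cassette, and complement with the phosphatase gene alone before interpreting polymer yields.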